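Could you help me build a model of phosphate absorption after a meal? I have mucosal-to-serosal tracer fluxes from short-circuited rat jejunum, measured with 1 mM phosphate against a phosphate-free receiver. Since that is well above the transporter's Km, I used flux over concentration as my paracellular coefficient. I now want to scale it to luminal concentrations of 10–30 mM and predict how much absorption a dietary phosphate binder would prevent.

Your prediction depends on that coefficient, which may include substantial carrier flux. A saturated carrier can still outpace diffusion at 1 mM. Scaling linearly would multiply its nearly fixed contribution ten- to thirtyfold and exaggerate the amount a binder prevents.

1. Measure both directions in matched, short-circuited tissue. Obtain Jab as before, and obtain Jba with 1 mM phosphate and tracer serosally and no mucosal phosphate.

2. Calculate a confidence interval for Jab/Jba. A narrow interval around one supports your coefficient. A ratio clearly above one is the factor by which it is inflated.

3. In that case, use P ≈ Jba/C. Well above Km, Vmax ≈ Jab − Jba.

4. Model absorption as Vmax·C/(Km + C) + P·C, using free phosphate with and without binder. Km for NaPi-IIb is about 0.05 mM.

The directional evidence is limited and comes from mice, so your rats need their own measurement. Secretion or edge damage can raise Jba, and chamber values alone cannot establish the passive share in a living animal.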